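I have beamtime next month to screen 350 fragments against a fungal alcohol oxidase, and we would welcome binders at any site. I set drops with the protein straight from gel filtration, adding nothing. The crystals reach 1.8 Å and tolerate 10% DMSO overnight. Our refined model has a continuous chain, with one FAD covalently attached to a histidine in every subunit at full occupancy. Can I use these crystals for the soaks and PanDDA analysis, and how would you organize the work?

Yes, use the crystals you have. Screening a cofactor-dependent enzyme can go wrong when the cofactor site is empty and its loops settle differently in each crystal. PanDDA then reports those differences as events, and the remedy is to grow crystals with saturating cofactor. Your FAD, however, is covalently attached and fully occupied, and the chain around it is traced. You already have the holo enzyme, and soaking cannot wash the flavin out. Extra FAD would have no empty site to fill.

Organize this as an ordinary screen.

1. Keep your crystallization recipe, leaving substrates and inhibitors out so that their pockets remain available.
2. Collect about 40 DMSO-only datasets and a few fragment soaks, and check the background in PanDDA using a complete model that includes FAD.
3. Soak the rest of the library overnight at the DMSO level you have tested.
4. Inspect the event maps, including leftover density beside convincing ligands, which may show real conformational changes.

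Assay any hits you want to pursue, because a bound fragment need not inhibit the oxidase.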